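Turning something off often just turns it down, and what is left can dominate an experiment. Take yeast engineered to secrete a protein when fed methanol. A prolific strain can give a fully dark blot with no methanol at all, probably because low output builds up on the membrane and the stain amplifies it.

Or take bacteria given genes to absorb benzoate and join it to a cofactor they need. You may recover no correct clones even without inducing those genes. Stray expression, with traces of substrate in the broth, probably locks up the little cofactor available. In each case, something seems to magnify a leak.

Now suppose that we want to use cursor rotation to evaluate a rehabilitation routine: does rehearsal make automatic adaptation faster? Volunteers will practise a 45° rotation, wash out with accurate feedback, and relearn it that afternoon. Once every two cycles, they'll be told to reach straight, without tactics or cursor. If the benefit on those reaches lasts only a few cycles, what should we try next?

You might suggest more rehearsal. But our request to drop tactics is an off switch too, and behind it sits deliberate aiming, which surges back at the start of relearning. Like the prolific yeast, it probably needs only a small leak to register. The brief benefit could thus appear with no implicit improvement, and more rehearsal might have us endorsing a routine that merely teaches a trick.

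What we should change is the measurement. Let volunteers always try to hit the target, and have them state their aim before every reach in both exposures. Hand angle minus that aim estimates implicit adaptation without any switching. Back it with ten straight, no-feedback cycles after each exposure. And if relearning looks worse, don't blame rehearsal yet. Washout feedback itself suppresses adaptation, so compare against unrehearsed volunteers who have had equal practice with accurate feedback.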